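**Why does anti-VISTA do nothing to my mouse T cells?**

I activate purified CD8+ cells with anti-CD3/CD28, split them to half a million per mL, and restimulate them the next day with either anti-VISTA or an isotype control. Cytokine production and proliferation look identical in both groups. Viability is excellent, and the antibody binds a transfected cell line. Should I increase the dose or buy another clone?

**Accepted answer**

First find out whether the antibody has anything to bind. Activated mouse CD8+ cells can express VISTA for weeks, but it disappears from their surface within 24 hours of a split to below about 3 million per mL. People easily blame activation for this. Your split is sixfold under that level, and neither a higher dose nor another clone can compensate for a missing target.

After each wash, divide your live count by 3 million to get the largest allowable volume in mL. Try 600,000 cells in 200 µL per well of a 96-well plate, where you can expect expression to last at least 72 hours. Watch for yellowing and falling viability, and feed by replacing some medium without increasing the volume.

Keep both groups equally dense during restimulation. If your readout requires fewer cells, dilute immediately beforehand and keep it brief, as loss can begin within hours.

The cutoff comes from a single lab, so verify VISTA at the start and finish. Use untreated wells, because your treatment antibody may block staining.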